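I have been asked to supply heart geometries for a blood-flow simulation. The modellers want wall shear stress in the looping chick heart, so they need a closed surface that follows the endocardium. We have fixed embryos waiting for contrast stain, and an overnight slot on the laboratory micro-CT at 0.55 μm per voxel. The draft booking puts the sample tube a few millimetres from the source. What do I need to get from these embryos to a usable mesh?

Shear stress depends steeply on lumen width, and my boundary is one cell thick. Sitting beside the source all night, that layer can blur or collapse under radiant heat. A settling period won't stop heat arriving, and drift correction can't restore a wall that has changed shape. So the most useful thing I can do for the simulation is to wrap the tube in reflective Mylar.

My order of work will be as follows.

1. I'll take confocal stacks before contrast staining, because preparation can shrink tissue and narrow lumens.
2. I'll embed each stained embryo in just-melted cocoa butter in a plastic straw about 4 mm wide and let it set, keeping the heart supported and moist.
3. I'll wind a few snug layers of Mylar over the embryo's position, tape them outside the field of view, and check clearance through a full turn. The film reflects heat and costs very little X-ray signal.
4. After equilibration, I'll compare projections taken at one angle several minutes apart. Continued movement means more layers or more distance from the source.
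5. I'll scan the heart at 0.55 μm, stitching overlapping fields if necessary.
6. I'll begin segmentation with an intensity threshold. Cocoa butter is crystalline but looks uniform at this scale, so I'll only deal with texture or voids if I see them.
7. Before meshing, I'll check that the endocardium is sharp and continuous, confirm it by histology, and compare the lumen with the confocal stacks. The modellers need to know about any shrinkage, since a narrowed lumen inflates shear at a given flow.

The evidence for Mylar is only qualitative, and the best layer count is unknown. I'll scan a spare embryo wrapped and then bare, in that order because heat damage may last.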